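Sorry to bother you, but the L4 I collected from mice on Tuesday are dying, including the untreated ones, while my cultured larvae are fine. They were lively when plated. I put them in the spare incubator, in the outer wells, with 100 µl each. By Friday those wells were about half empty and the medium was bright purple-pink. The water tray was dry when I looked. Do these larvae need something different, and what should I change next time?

The incubator is the likeliest culprit, so I wouldn't change the medium yet. Losing half the volume roughly doubles the salt concentration, and purple-pink phenol red means the medium went alkaline, which suggests the CO2 was low or off too. Either could kill them.

Next time, use the incubator that houses your healthy larvae. Put 200 µl in the inner wells only, fill the outer ones with sterile water or PBS, and replace half the medium every two days. Before trusting the spare, fill its tray, check the gas supply, and verify 37 °C and 5% CO2 independently. Then leave a plate of medium in it for three days. Turning purple overnight points to CO2, while shrinking volume points to humidity.

Larvae from mice can be more delicate, so keep them warm during collection, wash off the tissue debris and plate promptly in pre-warmed, gassed medium. Put some cultured larvae on the same plate for comparison. If only the mouse larvae die while the colour and volume hold, shorten the recovery first, then try 1 ml in 24-well plates with 10 to 20% serum.

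I'd discard this run's drug data, since the compounds became concentrated too. A small untreated batch, with around 90% still active at your usual endpoint, will tell you when it's safe to resume.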